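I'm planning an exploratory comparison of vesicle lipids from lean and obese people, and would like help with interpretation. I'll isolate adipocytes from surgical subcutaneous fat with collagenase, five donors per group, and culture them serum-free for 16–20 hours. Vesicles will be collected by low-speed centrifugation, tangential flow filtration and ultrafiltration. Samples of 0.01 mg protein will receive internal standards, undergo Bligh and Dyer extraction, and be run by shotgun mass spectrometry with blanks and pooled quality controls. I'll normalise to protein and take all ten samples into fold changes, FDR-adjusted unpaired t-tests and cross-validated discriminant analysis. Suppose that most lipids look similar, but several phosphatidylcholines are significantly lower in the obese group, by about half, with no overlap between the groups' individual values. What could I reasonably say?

Shotgun mass spectrometry quantifies each lipid against an internal standard, and your normalisation expresses it per unit of protein in the vesicle preparation. Filtration can retain some non-vesicle protein, so extra protein in the obese samples could make lipids look lower. However, that would lower all lipids together. With most unchanged, it cannot explain a selective halving of several phosphatidylcholines.

Five donors per group is small, but a twofold difference that survives FDR adjustment, with no overlap between individuals, is a credible exploratory finding. The discriminant analysis describes those same ten samples, so it is supporting description and does not amount to independent replication.

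You could reasonably say that vesicle preparations from cultured subcutaneous adipocytes had broadly similar lipid profiles in the two groups, but that those from obese donors contained about half as much of these particular phosphatidylcholines per unit protein. Report the species, individual values, confidence intervals and adjusted p-values, and present them as an association with obesity to confirm in a larger cohort.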